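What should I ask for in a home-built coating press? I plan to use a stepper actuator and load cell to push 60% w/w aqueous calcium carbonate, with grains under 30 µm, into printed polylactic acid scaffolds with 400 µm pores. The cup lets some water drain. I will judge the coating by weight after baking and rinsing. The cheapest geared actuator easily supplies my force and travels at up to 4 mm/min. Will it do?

That actuator is too slow. Hands-on experience with your materials is that a few millimetres per minute gives only a scanty coating, although your load cell will show exactly the force you wanted. You pick up more ceramic as travel gets quicker, with no further benefit beyond about 100 mm/min. Squash a spare scaffold to find where it yields, set the cutoff below that, and press in one continuous move, checking overshoot on another spare. Buy an actuator that can sustain 100–200 mm/min under your working load.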